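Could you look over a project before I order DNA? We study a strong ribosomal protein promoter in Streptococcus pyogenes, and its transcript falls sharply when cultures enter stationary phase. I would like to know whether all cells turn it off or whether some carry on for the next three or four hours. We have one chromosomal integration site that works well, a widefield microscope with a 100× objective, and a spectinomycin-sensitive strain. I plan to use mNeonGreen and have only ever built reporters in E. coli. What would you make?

I would make mNeonGreen with an ssrA degradation tag ending in LDD. The tag matters more than anything else in this plan.

Untagged protein persists long after transcription ends. Your E. coli training will suggest ASV as the remedy and LDD as a stable control, but in S. pyogenes, ASV leaves a single-copy reporter barely visible. You cannot watch a cell fade if you could not see it to begin with. LDD costs only a little brightness and still turns over usefully within your window.

1. Order codon-optimized mNeonGreen followed by the full S. pyogenes ssrA tag, with its last three residues changed to LDD, and a stop. You can derive other variants by PCR.
2. Integrate it, an untagged version and a promoterless version at the same site, because location changes expression.
3. Use RPMI-based defined medium to keep autofluorescence low. Begin with exposures of about 300 ms, and proceed only if growing cells are plainly brighter than promoterless ones.
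4. Treat an exponential culture with 100 µg/mL spectinomycin and a parallel culture with water. From background-subtracted readings, calculate k = −ln(F(t)/F(0))/t and half-life = ln(2)/k.
5. Collect images during growth, at arrest and every hour afterward. A cell that stops synthesis completely should lose roughly a fifth of its signal by one hour, half by three and 60% by four, provided the decay rate holds. It will not go dark.
6. Add spectinomycin to another portion at arrest, and compare its single-cell distribution with the untreated one. Attribute bright cells to continuing expression only if they exceed what remains after the block.

These expectations rest on one strain, promoter and fluorophore, with decay measured in bulk under antibiotic, so do run both calibrations. The reporter should answer your question over hours, but it cannot separate cells that shut down minutes apart.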